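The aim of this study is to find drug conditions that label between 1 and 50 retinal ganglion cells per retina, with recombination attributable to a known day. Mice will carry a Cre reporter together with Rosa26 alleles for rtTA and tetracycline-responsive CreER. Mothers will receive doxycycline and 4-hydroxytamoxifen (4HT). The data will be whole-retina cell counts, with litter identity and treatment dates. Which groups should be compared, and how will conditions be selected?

Most designs would give a few days of doxycycline before injection and vary the 4HT dose. That series can be entirely blank, because doxycycline introduced after about E5 yields few or no labeled ganglion cells in this genotype, even with high 4HT.

Our first comparison will therefore be the doxycycline start, counted from the plug: E0, E2–E4 or after E5. All groups will share one concentration and one intraperitoneal 4HT dose, given on a fixed day within E10–E12. Every schedule will have doxycycline-only litters, since exposure from conception produces some recombination without injection.

We will tabulate labeled cells and the fraction of empty retinas by litter. E2–E4 is the candidate window, although it is approximate and dose dependent, and some regimens fail. About one-third empty retinas will not disqualify a regimen.

Labeled control cells mean recombination cannot be dated. In that event we will try reducing doxycycline or starting later within the window, and recheck yield. We will select conditions that reach the target range with no labeled cells in matching controls.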